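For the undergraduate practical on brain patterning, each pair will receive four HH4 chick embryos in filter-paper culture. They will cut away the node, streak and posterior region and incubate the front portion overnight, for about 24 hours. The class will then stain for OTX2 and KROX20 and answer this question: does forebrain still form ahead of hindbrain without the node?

A hurried class could wrongly conclude that losing the node reverses polarity. Open, loosely confined explants often fold back into their midline slot, putting OTX2 behind KROX20.

1. Press the slot shut with an eyelash knife, so the halves meet.
2. Burn spots in the membrane closely around the explant with a 250°C soldering iron. With closure, this preserves order.
3. Recheck contact and sketch the axis for later scoring.
4. Co-stain for CHORDIN to reveal node-derived tissue.

Have students answer from healed, CHORDIN-negative explants showing both markers.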